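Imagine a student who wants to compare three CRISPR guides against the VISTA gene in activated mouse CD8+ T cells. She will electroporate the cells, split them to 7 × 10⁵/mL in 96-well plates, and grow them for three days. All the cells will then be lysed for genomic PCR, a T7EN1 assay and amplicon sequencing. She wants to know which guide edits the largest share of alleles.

Should she change her split? Recall when culture density matters for this protein. Activated mouse CD8+ cells in 96-well plates lose surface VISTA within a day of dilution below about 3 × 10⁶/mL. Someone scoring knockouts by antibody staining would need dense cultures, or the unedited controls could look like knockouts too. So would someone testing an antibody against the cells' own VISTA.

Now look at what goes into her assay tube. It is genomic DNA. An insertion or deletion stays in the chromosome however much protein is on the membrane, and an intact allele still reads as intact. None of her cells go on to an experiment that needs surface VISTA.

Her ordinary split is therefore appropriate, and crowding the wells would only give her more feeding to do. She should include a non-targeting control, amplify across each cut site, use T7EN1 as a quick screen, and quantify edits from the sequencing reads. She goes ahead at 7 × 10⁵/mL and picks the guide with the highest edited fraction.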